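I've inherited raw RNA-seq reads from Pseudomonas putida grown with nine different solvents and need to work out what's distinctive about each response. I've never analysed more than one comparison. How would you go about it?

Analyse everything in one model, then compare each solvent with the other eight to separate distinctive responses from shared stress.

First make a sample sheet of solvents, doses, controls, replicates and batches. Run fastp, Bowtie2 and featureCounts against your strain's genome, and check by PCA for outliers and batch effects.

In DESeq2, fit condition plus batch, provided they aren't confounded. Contrast each solvent with the control, then with the average of the others. Shortlist genes passing both at an adjusted p below 0.05, and draw a clustered heatmap of their fold changes. Run fgsea on the full ranked lists for pathways.

Expect efflux pumps and chaperones to be shared, and catabolic operons to be more specific. Get the growth data too, since the most toxic dose can masquerade as a distinctive response.

Habitually variable genes can bury steadier pathways. If they dominate, try estimating each gene's variability from hundreds of diverse public P. putida samples, regressing it out of the fold changes and comparing both rankings.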